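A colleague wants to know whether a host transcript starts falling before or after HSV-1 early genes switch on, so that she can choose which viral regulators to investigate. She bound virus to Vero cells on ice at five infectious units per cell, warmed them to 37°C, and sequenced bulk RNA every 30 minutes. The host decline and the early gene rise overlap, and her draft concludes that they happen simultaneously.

The overlap cannot establish that conclusion. Under these conditions, cells begin viral expression over roughly three hours, so consecutive events in each cell can look simultaneous in a lysate. A stricter entry window would probably leave the blur, much of which seems to originate within the nucleus.

I recommend repeating the series at 39°C, the change that tightens onset most. She should also use 20 infectious units per cell, which shortens the lead of the earliest cells even though five infects almost all of them. After an hour at 4°C with rocking every quarter hour, she should rinse once in cold PBS, warm quickly to 39°C, and maintain that temperature, timing harvests from the shift.

Heat could itself alter her host transcript, so every harvest needs a 39°C mock. Support for the benefit comes largely from a heat-responsive reporter, and she should confirm it by comparing single-cell onset of a native viral gene at both temperatures. If the curves still overlap, the order remains unresolved and should not guide her choice of regulators.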